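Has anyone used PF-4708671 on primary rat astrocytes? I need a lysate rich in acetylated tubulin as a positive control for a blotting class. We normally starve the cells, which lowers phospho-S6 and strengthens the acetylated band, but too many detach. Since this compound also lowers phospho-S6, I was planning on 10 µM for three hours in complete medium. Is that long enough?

You may get a weaker band. Starvation removes phosphate from S6K1 at Thr389, but this compound makes it accumulate there while blocking the enzyme. Dephosphorylated S6K1 is thought to promote tubulin acetylation, so the two treatments can push acetylation in opposite directions despite matching phospho-S6 signals.

Keep starvation as your control, perhaps shortened. The drug's effect is not established in astrocytes, so check by running vehicle, drug and starved lysates together. Probe phospho-S6 and phospho-Thr389, and compare each lane's acetylated-to-total tubulin ratio with the vehicle lane's.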